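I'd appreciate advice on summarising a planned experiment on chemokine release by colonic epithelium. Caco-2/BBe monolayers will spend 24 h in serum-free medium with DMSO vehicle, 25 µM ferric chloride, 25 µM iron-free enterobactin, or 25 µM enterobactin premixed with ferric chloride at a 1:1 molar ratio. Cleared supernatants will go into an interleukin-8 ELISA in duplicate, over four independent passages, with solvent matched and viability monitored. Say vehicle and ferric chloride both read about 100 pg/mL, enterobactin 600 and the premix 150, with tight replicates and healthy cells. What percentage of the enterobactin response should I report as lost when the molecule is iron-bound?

The response is the rise above baseline, so subtract the matching control first. Enterobactin adds 600 − 100 = 500 pg/mL over vehicle, while the premix adds 150 − 100 = 50 pg/mL over ferric chloride.

Calling the premix iron-bound assumes that one equivalent of iron is enough. It should be, because enterobactin binds a single ferric ion with extremely high affinity. A small mismatch between stocks might leave a few percent free, which could contribute to the residual 50 pg/mL. That would only make you slightly underestimate an already nearly complete loss, so it would not change the interpretation.

The fraction lost is therefore (500 − 50)/500. Average the ELISA duplicates, calculate this fraction within each passage, and give the mean and spread across the four passages. With these values, report that premixing with equimolar iron removed about 90% of the enterobactin-induced IL-8 response above baseline.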